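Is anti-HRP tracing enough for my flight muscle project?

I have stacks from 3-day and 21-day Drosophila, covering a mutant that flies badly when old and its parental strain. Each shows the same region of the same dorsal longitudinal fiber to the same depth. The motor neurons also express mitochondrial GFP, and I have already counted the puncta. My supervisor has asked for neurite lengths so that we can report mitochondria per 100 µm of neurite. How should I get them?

Most people would start by tracing the HRP channel and adding up the branches, and that is right for your purpose.

Tracing causes trouble when length stands in for synaptic health. Old mutants with poor flight often have arbors of normal or greater length even as their boutons lose Synapsin and dPak, so a claim about synapse maintenance needs the fraction of boutons retaining those markers. Your lengths, however, are the denominator for a mitochondrial count. You need to know how much neurite is present, and a membrane label tells you that whatever state the synapses are in.

Code the files so that you are blind to group, check the voxel calibration, and trace in three dimensions. Sum the length within the volume you used for counting, making sure that the puncta lie inside the traced branches. Then calculate 100 × mitochondria / length in µm for each fly. Report counts and lengths alongside the ratio, and compare genotypes across ages with the animal as the replicate. Your existing stacks are sufficient.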